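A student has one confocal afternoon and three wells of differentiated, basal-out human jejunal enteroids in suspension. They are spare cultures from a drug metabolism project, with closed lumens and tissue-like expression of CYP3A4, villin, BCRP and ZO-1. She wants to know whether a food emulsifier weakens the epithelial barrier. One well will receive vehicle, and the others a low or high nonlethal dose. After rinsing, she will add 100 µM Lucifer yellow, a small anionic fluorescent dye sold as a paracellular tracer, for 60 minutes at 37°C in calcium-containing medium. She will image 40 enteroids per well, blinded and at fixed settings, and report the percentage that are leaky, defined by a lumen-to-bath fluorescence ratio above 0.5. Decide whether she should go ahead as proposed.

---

An enteroid will count as leaky when its lumen becomes half as bright as the bath. For that to measure barrier damage, dye must arrive between the cells, so the question is whether the lumen could brighten another way.

Open fragments would fill freely, but these lumens are closed. Calcium depletion would loosen junctions, but her medium contains calcium. The doses are nonlethal, and rinsing makes a direct effect of emulsifier on fluorescence unlikely. Confocal sectioning should keep most bath signal out of a reasonably sized lumen.

Passage through the cells is harder to dismiss. These cultures express BCRP at tissue-like levels, and I know from intestinal biology that BCRP and MRP2 pump organic anions across the apical membrane, which here faces a tiny sealed space. Lucifer yellow is an organic anion, and some cells do transport it. I cannot be sure that these enteroids take it up basally and export it, but an hour at 37°C gives them the opportunity. A flux that would be negligible in a large chamber could fill such a small lumen. Results on whether enteroids accumulate the dye this way vary from lab to lab.

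Healthy enteroids could then score as leaky precisely because they pump well and retain the dye. An emulsifier that inhibits efflux, as some surfactants do, could even appear protective. Blinding would not reveal this, and the vehicle well could show a high background without explaining it. Ratios above one would suggest active accumulation, but ratios between 0.5 and one would fit either route.

Cold separates the routes because it suppresses pumping far more than diffusion. It can also affect junctions and slow filling, so she would need evidence that a real leak still crosses her threshold.

She should change the dye step before going ahead. After treatment and rinsing, she should chill all groups, incubate with dye at 4°C and keep them cold until imaging at matched times. A portion of the vehicle well, opened beforehand with EGTA and kept calcium-free, should go through the same cold incubation. Active transport is only a risk, but it is plausible enough to make her single afternoon uninterpretable.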